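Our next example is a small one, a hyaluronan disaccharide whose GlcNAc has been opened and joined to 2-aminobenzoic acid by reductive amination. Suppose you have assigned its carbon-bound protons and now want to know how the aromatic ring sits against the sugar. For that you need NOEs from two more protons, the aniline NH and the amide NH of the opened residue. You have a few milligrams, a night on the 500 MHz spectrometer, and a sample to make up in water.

Most people would try pH 6, or estimate a compromise near 8 from generic exchange rates. Both are probably too low. The aniline NH apparently keeps exchanging by protonation in mild base, while this amide survives better than predicted. Make pH 9.4 your leading candidate. That value rests on one compound, so record 1D spectra from 6 to about 10 at your NOESY temperature, closely spaced above 8.5, and choose where the weaker NH looks best. Then compare proton and carbon shifts with those at pH 6. If they differ substantially, your structure may describe only the alkaline form.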